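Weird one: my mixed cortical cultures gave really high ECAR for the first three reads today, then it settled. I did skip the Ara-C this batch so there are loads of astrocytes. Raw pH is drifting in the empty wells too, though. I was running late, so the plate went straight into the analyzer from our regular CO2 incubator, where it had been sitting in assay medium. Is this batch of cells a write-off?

No, the cells are probably fine. This looks like CO2 outgassing. The medium and plastic took up CO2 in the incubator, and its release disturbs the pH in weakly buffered assay medium, giving falsely high early ECAR. Astrocytes can raise ECAR, but they can't make empty wells drift.

To see what you can rescue, overlay the raw pH traces from blanks and cell wells. A low starting pH and drift that fades over the same period in both would support CO2. If the blanks settled and you had a stable baseline before the first injection, drop those three reads from every well and treat the remaining ECAR as exploratory. OCR is more likely to be usable, provided the drug responses look normal. If those were your only baseline reads, repeat the run for anything that depends on basal ECAR.

For the next plate:

1. Use fresh, bicarbonate-free assay medium, checked at pH 7.4 at 37°C after adding supplements.
2. Wash gently twice, leaving a little liquid over the neurons, since leftover culture medium carries bicarbonate with it.
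3. Give the plate 45 to 60 minutes at 37°C without CO2. Calibrating the cartridge during this wait saves time when you're running late.
4. Program five or six baseline cycles so you can see a plateau before injecting.

If the blanks still drift, run a plate containing only fresh, prewarmed medium with a cartridge hydrated overnight without CO2. Continued drift would point to the cartridge or the instrument's temperature control.

Skipping Ara-C does affect what you can compare. The extra astrocytes will probably make this batch more glycolytic throughout the run, so I wouldn't pool it with your treated batches. Staining sister wells for NeuN and GFAP will show how far the mix has shifted. As long as the neurites look intact and your question tolerates more glia, carry on with these cells.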